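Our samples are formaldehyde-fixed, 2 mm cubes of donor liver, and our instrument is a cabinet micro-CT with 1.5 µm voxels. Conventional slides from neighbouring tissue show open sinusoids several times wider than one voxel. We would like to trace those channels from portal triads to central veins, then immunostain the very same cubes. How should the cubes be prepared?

Visibility depends on density steps as well as voxel size. Protein against wax gives roughly 1.35 − 0.90 = 0.45 g/cm³. This small step can reveal cells, so first pilot unstained paraffin using narrow cores, long scans, drift correction and phase retrieval. Outcomes vary by laboratory and liver can disappoint, so verify against stained sections.

Against air, the step triples to 1.35. Therefore, if wax fails, freeze-dry the fixed, unstained cubes and scan dry, then rehydrate and embed for H&E and immunostaining. Architecture largely persists, but lengths may drop to two-thirds, leaving (2/3)³ ≈ 30% of the volume. Evidence is sparse, so check dimensions and antibodies against controls.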